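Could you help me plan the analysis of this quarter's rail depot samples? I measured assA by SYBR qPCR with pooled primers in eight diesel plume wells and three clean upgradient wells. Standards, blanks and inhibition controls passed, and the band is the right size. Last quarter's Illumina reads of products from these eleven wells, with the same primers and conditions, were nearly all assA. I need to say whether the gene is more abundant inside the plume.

Go ahead with the ordinary comparison. Pooled primers can inflate SYBR counts when they pick up unrelated environmental genes, which a band or Sanger match cannot rule out. Your Illumina reads have already shown what this assay amplifies in these very wells, so further sequencing is unnecessary for this round. Calculate copies per litre from the standards, extract volumes and water filtered. Then compare log abundances between plume and upgradient wells, treating each well as one replicate. Report any clear excess as greater genetic potential for anaerobic alkane degradation.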